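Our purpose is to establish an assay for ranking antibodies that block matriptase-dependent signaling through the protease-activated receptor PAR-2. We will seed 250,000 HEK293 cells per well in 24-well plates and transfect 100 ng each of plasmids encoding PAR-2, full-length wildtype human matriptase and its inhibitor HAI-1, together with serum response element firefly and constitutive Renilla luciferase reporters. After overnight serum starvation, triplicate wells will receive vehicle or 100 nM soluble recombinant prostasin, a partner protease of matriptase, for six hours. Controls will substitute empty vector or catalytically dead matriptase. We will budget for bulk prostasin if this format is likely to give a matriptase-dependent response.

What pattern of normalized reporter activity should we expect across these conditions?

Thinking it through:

The main question is whether matriptase will already be signaling before you add prostasin. Overexpressed wildtype matriptase can autoactivate, and if it cleaved most PAR-2 overnight, vehicle wells would be high and leave little room for stimulation. However, you are supplying HAI-1, which supports matriptase's delivery to the surface and restrains its activity. That should leave a pool of zymogen and uncleaved receptor, with perhaps a modestly raised baseline.

Could HAI-1 instead suppress everything, given that it also inhibits prostasin? Assuming half a millilitre per well, 100 nM prostasin is 50 pmol, or thirty trillion molecules. Even half a million cells with a million inhibitor molecules each would provide sixtyfold fewer. Most prostasin should therefore stay free to promote matriptase activity. Newly activated matriptase shares a membrane with PAR-2 and cleaves it efficiently and irreversibly, so even brief activity before inhibition can produce a signal.

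Prostasin might also seem able to bypass matriptase, but it is a poor direct activator of PAR-2, and HEK293 cells have little endogenous matriptase. Your empty vector and catalytically dead controls would expose any such contribution. As for the readout, starvation lowers serum-driven background, six hours allows firefly luciferase to accumulate, and Renilla corrects for differences in transfection, so none of these features should hide the response.

You should expect low normalized activity with empty vector or dead matriptase, changing little when prostasin is added. Wildtype matriptase with vehicle should be similar or somewhat higher, and wildtype matriptase with prostasin should be clearly the highest, plausibly severalfold above its own vehicle control. I am fairly confident of that ordering, though less so of the size of the increase. The format is likely to give the matriptase-dependent response you need, so proceed as planned and budget for the prostasin.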